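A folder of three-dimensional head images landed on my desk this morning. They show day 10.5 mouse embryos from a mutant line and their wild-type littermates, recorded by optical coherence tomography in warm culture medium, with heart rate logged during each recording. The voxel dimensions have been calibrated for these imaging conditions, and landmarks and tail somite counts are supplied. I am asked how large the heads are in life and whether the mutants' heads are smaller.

Most people would begin by calculating centroid size straight from the coordinates and comparing genotypes at matched stages. Is there any reason for me to do otherwise?

There would be if these were preserved specimens. Heads this young can lose around a quarter of their linear size in a Bouin's protocol, which calls for dividing by about 0.735, while formaldehyde–glutaraldehyde usually costs less than a tenth. Even a head that keeps its size may deform when scanned in air. Reports vary among laboratories, so with fixed material I would check the factor by measuring the same embryos before and after processing.

But these embryos had heartbeats and were lying in medium while they were imaged. No fixative had acted on them, and there is no loss to restore.

So the first instinct stands. I will take the square root of the summed squared distances from each head's landmarks to their centroid, then model that size on genotype and somite count, allowing for litter. I will repeat some landmarking to gauge error and report the sizes as measured.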